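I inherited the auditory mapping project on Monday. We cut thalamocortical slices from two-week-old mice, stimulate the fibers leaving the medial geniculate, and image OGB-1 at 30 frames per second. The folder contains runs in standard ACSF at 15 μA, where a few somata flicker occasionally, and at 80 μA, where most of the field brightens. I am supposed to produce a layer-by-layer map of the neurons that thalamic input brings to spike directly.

These movies arise from two sources of excitation. Thalamic synapses fire some cells, and cortical connections then spread activity into a recurrent burst, an UP state. My frames are too slow to separate them, so the 80 μA runs probably show mostly network spikes.

Could I use the 15 μA runs? That assumes direct spiking starts first. In this preparation UP states often start first, perhaps because a few excitable deep cells can ignite them. Staying beneath that level would discard most of the cells I want. I need to keep the drive and quiet the cortex.

I will image where the early layer 4 field response is largest, then leave an electrode in layer 5 to watch for sustained multiunit firing at 0.5–3 kHz. In standard ACSF, I will raise the current until four pulses at 40 Hz give UP states on consecutive trials, and save a reference movie.

Next comes high-divalent ACSF, with about 4 mM CaCl₂, 4.2 mM MgCl₂ and no phosphate or sulfate. My fallback is 40 μM APV. Everything depends on that same current now giving no UP states and an unchanged early field potential. If bursts survive, I will step down and test both baths again.

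In the new bath I will average nine or more burst-free trials and accept cells with ΔF/F above three baseline standard deviations over about 130 ms. I expect a sparse map, particularly in layers 2/3. Washout should restore the reference.

The survivors could still be polysynaptic, so I will patch several, looking for latency under 10 ms and jitter under 1 ms. Cell-attached recordings will show what imaging misses, and a final application of CNQX plus APV will reveal antidromic cells.

Either suppressing bath can hide real targets. The threshold ordering also has little data behind it, so I will run an intensity series. If dependable, pulse-locked spikes come well before bursts, standard ACSF may do.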